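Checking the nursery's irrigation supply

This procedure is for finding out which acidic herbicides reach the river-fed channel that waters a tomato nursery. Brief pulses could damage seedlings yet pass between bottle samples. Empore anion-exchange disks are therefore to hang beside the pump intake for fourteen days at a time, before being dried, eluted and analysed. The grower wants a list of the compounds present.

1. Condition the disks and cover each with a 0.2 µm polyethersulphone membrane. This matters most, because uncovered disks can become fragile after a week or so in river water. That is an informal laboratory observation which may not carry over to a channel, but membranes cost little.
2. Deploy for the fourteen days. Covered samplers are usable for about that long, and the membrane neither delays uptake noticeably nor holds back much herbicide.
3. Inspect, dry and elute the disks, then report the compounds detected. Avoid quoting fortnightly averages for mecoprop, dichlorprop or fluroxypyr, whose uptake can depart from linearity after about ten days.
4. If you need the faster uptake of bare disks, first expose both kinds from one lot at the intake, processing a few of each on days 4, 7 and 14. This shows what lasts in your water. Begin with screens of one to four days, although that duration awaits field confirmation.

For the routine fortnightly list, send out only covered disks.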